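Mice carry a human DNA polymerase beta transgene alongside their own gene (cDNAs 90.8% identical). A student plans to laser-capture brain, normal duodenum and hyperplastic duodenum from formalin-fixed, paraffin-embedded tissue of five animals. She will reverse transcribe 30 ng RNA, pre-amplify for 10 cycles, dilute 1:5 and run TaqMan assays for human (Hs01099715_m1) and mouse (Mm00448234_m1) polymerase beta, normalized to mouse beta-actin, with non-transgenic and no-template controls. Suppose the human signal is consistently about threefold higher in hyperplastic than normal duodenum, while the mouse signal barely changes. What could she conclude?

Let's follow a human polymerase beta transcript from the duodenum to the plate. Once the animal dies, we sit in RNase-rich tissue until formalin reaches us. We are then cross-linked, heated in wax, sectioned and captured, and we emerge in fragments. Could uneven damage create the difference? Our short TaqMan target would need to survive about three times better, relative to actin, in hyperplastic tissue. The very similar mouse transcript makes the same journey and barely changes, so that is unlikely. Ten cycles of pre-amplification should also treat us alike in both samples.

Next we meet the primers, alongside our mouse counterpart. At 90.8% identity, could we be confused? There is roughly one mismatch per eleven bases, which gives two primers and a probe room to discriminate, and the non-transgenic tissue tests this directly. Besides, a steady mouse transcript cannot supply a threefold rise.

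We may also have travelled with transgene DNA. If the construct is an intronless cDNA, an exon-junction assay will amplify it, and neither listed control would reveal that. To create this result, however, DNA would have to supply much of the human signal and be consistently at least threefold more abundant relative to actin RNA in the lesions. That is unlikely after the DNase step usual in these extractions, and a similar background in both tissues would shrink the difference. A no-reverse-transcriptase sample from transgenic tissue, carried through pre-amplification, would confirm this.

With clean controls, we can conclude that human transgene mRNA is about threefold more abundant relative to beta-actin in hyperplastic than in normal duodenum, while endogenous mRNA is essentially unchanged. This could reflect more expression per cell or enrichment of a cell type that favours the transgene's promoter. It does not establish more protein, the ratio of human to mouse transcripts, or that the transgene caused the hyperplasia.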